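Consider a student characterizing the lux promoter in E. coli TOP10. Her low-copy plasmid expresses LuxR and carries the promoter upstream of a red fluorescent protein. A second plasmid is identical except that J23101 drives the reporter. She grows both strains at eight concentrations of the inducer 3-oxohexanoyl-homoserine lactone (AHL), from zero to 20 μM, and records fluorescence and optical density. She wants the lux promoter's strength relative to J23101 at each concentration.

The usual approach divides each sample by an identically treated reference, but LuxR plus AHL can repress J23101, inflating the ratio as much as four- or fivefold at high doses. Instead, calculate S = (dF/dt)/OD from background-subtracted fluorescence and optical density, averaged over exponential growth. Divide every test value by S from the reference given solvent alone. Evidence for this repression is limited, so use the dosed references to check it in your strain: the fraction lost is 1 − S(with AHL)/S(without AHL). Keep those cultures out of the final normalization.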